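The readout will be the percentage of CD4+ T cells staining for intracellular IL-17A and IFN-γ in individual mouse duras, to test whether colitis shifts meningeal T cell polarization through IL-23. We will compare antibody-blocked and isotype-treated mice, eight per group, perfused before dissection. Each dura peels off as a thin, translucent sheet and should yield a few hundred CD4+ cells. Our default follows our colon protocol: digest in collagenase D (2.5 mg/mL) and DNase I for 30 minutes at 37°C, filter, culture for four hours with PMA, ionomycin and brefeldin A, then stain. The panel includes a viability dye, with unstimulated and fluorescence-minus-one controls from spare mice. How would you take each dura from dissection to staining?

The limiting quantity is cell number. If 300 CD4+ cells reach the cytometer and 10% make IL-17A, the result rests on 30 events, with a counting error of about 1.7 percentage points. That is workable with eight mice per group, but further losses erode it, and pooling would sacrifice independent replicates.

Perfusion limits blood contamination, the viability dye excludes dead cells, and spare mice supply controls without splitting samples. Collagenase D has low tryptic activity, so a 30-minute digest should largely preserve CD4.

The order of operations is less well supported. Colon is dissociated first because it is thick, and it supplies cells in abundance. For dura, that order means filtering and washing a tiny population, culturing it sparsely just after digestion, and then collecting and washing it again. Each stage risks losing cells that cannot be spared.

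A translucent sheet does not need dissociating for stimulation. PMA, ionomycin and brefeldin A are small, membrane-permeant molecules that should cross tens of micrometres of tissue well within four hours. Stimulating it intact keeps the cells in their tissue during culture and removes a round of washing. Some cells may migrate out, so the medium must be collected too. Brefeldin A is reversible, so cytokine could escape during a later digest without it. Better recovery is an expectation, which warrants a brief comparison with the default on spare duras before the cohort is used.

Each dura should therefore go intact into a small well of medium with PMA, ionomycin and brefeldin A for four hours at 37°C. Add collagenase D and DNase I to that same well for 30 minutes, keeping brefeldin A present. Then disperse the tissue, filter the entire contents once, wash cold, and proceed to viability, surface and intracellular staining.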